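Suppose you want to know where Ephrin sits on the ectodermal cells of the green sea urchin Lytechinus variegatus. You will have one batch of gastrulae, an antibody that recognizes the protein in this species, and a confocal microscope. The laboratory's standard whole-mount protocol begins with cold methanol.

**Would staining in the expected tissue validate methanol?**

No. In Strongylocentrotus purpuratus, methanol labels the correct tissue but, on limited evidence, misses the basal threads that carry most dorsal Ephrin staining after fixation in PEM, a cytoskeleton-stabilizing buffer.

**How should you check your species?**

The effect is not established in Lytechinus, so fix half the batch each way. Stain with antibody and phalloidin, and image the basal surface and blastocoel at matched settings.

**Which fixative should you adopt?**

Choose PEM if it alone reveals Ephrin-positive threads. If both do, stay with methanol.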